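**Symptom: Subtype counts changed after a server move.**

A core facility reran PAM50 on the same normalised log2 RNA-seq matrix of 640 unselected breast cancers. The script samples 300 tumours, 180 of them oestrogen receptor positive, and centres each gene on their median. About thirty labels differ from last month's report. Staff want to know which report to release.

The script samples its reference afresh on each run. That alone can flip about 5% of labels, because many tumours fit two centroids almost equally well. Fixing the seed merely preserves one arbitrary draw.

**Remedy:** Group all 640 tumours by either report's labels. For every gene, take each group's mean, then the unweighted average of those means, excluding Normal-like if rare. Centre the original log2 matrix on these averages and classify again.

**Verification:** Before releasing the new labels, repeat everything with ten seeds. Pairs of runs should agree on roughly 99%.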